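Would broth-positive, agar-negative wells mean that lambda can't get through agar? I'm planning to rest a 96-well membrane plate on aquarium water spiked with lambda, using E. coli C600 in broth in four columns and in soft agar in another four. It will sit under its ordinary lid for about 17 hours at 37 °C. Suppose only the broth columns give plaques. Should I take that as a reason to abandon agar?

Repeat the run with the wells sealed under adhesive PCR film before you judge the agar. The pattern you describe is just what a loose lid gives with lambda and E. coli under that incubation. Soft-agar wells yield nothing under the lid but do yield phage under film. Broth stays positive under a lid, although its titres are also higher when sealed. Your blank columns would therefore not show that agar blocks lambda.

You can see the effect on a single plate. With the underdrain off, put replicate broth cultures, 0.5% agar cultures and host-free medium on both sides. Apply Microseal B to one side, leave the other lidded, and incubate on lambda at 10^6 PFU/mL. Check broth volumes, mix the agar with phage buffer, then filter and titre well by well. The host-free wells show what diffusion supplies, and anything clearly above them indicates enrichment. Use the same layout if you later change host or temperature.

For the aquarium water, keep your agar columns and seal them from the outset.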